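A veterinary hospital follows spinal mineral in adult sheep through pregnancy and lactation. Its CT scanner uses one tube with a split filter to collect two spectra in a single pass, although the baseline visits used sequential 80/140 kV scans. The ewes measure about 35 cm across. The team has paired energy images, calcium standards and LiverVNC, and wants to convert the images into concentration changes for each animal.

Calcium adding E HU at high energy adds R × E at low energy, a difference of (R − 1)E. Decomposition divides this by R_effective − 1, giving:

calculated/true ≈ (R − 1)/(R_effective − 1).

LiverVNC's iodine size correction apparently moves R_effective too far for calcium. Sequential ratios can grow with diameter, leaving roughly a fifth of abdominal calcium unsubtracted and uncounted. Split-filter ratios can shrink, driving the denominator near or past zero and saturating images either way.

Geometry cannot supply your scanner's trend, so measure R, the standards' low-versus-high HU slope, at two diameters per mode. Disable the correction, enter the ewe-sized slope and recalibrate.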